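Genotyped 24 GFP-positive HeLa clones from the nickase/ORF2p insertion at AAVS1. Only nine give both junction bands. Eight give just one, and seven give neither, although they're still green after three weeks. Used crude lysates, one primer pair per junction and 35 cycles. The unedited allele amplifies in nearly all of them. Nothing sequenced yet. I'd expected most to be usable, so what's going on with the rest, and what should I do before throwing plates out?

Most likely you have a mixture of incomplete insertions, insertions elsewhere and PCR false negatives. Nine of 24 with both junctions is a workable result, so keep those growing and freeze the rest before discarding anything.

The single-junction clones probably have a truncated or rearranged end. ORF2p copies from the RNA's 3′ end and can stop early, so losing mainly the junction corresponding to its 5′ end would fit. The seven with neither may carry GFP elsewhere, especially if it has its own promoter or ORF2p retains its endonuclease activity. Any plasmid you delivered could also have integrated. Transient expression is unlikely after three weeks of division.

The unedited band shows that the lysates amplify, but doesn't validate the junction assays. It is also expected in correct clones, since HeLa usually carries extra copies of the locus.

I'd work in this order:

1. Sequence both junction products from the nine. Look closely at the junction from the RNA's 3′ end, where apparent mispriming on the poly(A) tail can add bases without affecting GFP. Then amplify across the whole insertion with primers outside it and sequence the larger product. Allow a long extension, since the short unedited allele will compete.
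2. Retest the other 15 using 50 to 100 ng of purified DNA and a second primer pair per junction, moving the genomic primers a few hundred bases outward. Include a double-positive clone, parental cells and water. AAVS1 is GC-rich, so try 3 to 5% DMSO. Recovered bands of the expected size point to assay failure.
3. Pair a primer within GFP with each genomic primer in turn to catch truncated or inverted inserts. Clones with GFP but no link to AAVS1 are probably off-target and can go.
4. Measure GFP copy number by ddPCR or qPCR in your best clones, because correct junctions don't exclude extra copies.

Two or three verified clones are usually enough, and if the nine supply them, skip steps 2 and 3. If none passes, repeat with endonuclease-dead ORF2p and RNA delivery, if you aren't already using them. If tail-derived insertions were the problem, try lengthening short primer binding sites to about 30 nt.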